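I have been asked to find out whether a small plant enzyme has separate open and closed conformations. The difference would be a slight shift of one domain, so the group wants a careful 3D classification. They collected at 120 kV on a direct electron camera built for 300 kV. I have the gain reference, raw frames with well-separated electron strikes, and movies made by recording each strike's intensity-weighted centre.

A quick classification of the supplied movies could merge two real states, because their counting adds noise to the detail I need for alignment. At this voltage, perhaps a quarter of strikes will be large. Their peak seems to stay near where the electron entered, while a dim tail, probably backscatter, pulls the weighted centre aside. So the peak is the better single position, and sharing the count across the strike is better again.

I will start by applying the gain reference, thresholding and collecting connected pixels into events. To define "large", I will build a map from each event size, holding event counts, particles and alignments equal. The boundary goes where the half-map Fourier shell correlation (FSC) drops sharply. I expect about five pixels, but both that value and the ranking come from a single camera model, so I need to check them here.

Next comes the change that matters most. Small events keep their sub-pixel centroids, and a large event covering N pixels gives 1/N to each. I could tune the shares as I^p/ΣI^p, with I the pixel intensity, but even shares, p = 0, are the sensible choice at 120 kV. They already damp the high-frequency noise, so extra weighting would add little.

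If our software insists on coordinates, I will save and flag the brightest pixel of each large event. Before adding their image to the small-event image, I will multiply its Fourier transform by sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)]. NPS is the noise power spectrum, and SNR = 2FSC/(1 − FSC), measured at equal counts.

My check will be a plot of new SNR divided by centroid SNR, using all events and frozen alignments. Then I will restart at motion correction, since a small particle may gain mostly through better alignment. Only after that will I classify.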